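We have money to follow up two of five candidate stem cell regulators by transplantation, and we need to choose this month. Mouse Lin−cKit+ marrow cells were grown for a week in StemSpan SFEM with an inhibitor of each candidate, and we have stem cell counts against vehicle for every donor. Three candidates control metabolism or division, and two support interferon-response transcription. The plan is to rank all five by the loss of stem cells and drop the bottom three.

The ranking is only sound if each count reflects a candidate's importance, so consider how a count arises.

Suppose stem cells expand normally whenever an inflammatory signal exceeds a threshold T. Their basal signaling supplies b, surrounding cytokines supply c, and an inhibitor removes a fraction f of b. A defect appears only when

(1 − f)b + c < T.

Albumin-containing SFEM encourages differentiation and cytokine release, which raises c. Once c exceeds T, even f = 1 does nothing. Your two interferon-linked candidates could therefore rank last at any dose. You need to lower c, which albumin-free polyvinyl alcohol (PVA) medium does.

1. Divide each donor's cells between vehicle and inhibitor in both SFEM and F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Plate 100,000 cells/ml on fibronectin at 5% oxygen. Renew two-thirds of the medium, with drug, every two to three days.
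3. Find the lowest effective dose in PVA and confirm with a second inhibitor. Include an APEX1 nuclease inhibitor, which should impair both cultures.
4. Check that c differs by measuring CCL5, IL-1β, IFN-β and lineage-positive cells.
5. On days 3 and 7, obtain absolute Lin−Sca-1+cKit+CD150+CD48− counts and calculate R = inhibitor/vehicle.
6. Test log(R in PVA) − log(R in SFEM) against zero across donors. A negative value means that SFEM understated the effect.

This model is a simplification, and evidence for cytokine compensation is limited. Albumin might instead bind the drug and reduce f. Measure interferon-response genes and free drug in both media, and see whether 160 ng/ml IFN-γ selectively helps inhibited PVA cultures, adding EPCR+CD34− gating because interferon induces Sca-1.

Then rank the candidates within each medium. One with a confirmed defect in PVA belongs in contention for transplantation, however flat its SFEM result.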